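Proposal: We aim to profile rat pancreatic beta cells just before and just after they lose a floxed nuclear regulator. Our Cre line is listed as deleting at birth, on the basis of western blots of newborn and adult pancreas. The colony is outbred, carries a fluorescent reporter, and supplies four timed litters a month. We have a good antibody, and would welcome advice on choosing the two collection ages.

Review: Your only guide to timing is a record of when a product was found missing. Records like that run late, because nobody sees the stages they skip, and protein outlasts the gene that made it. Beta cells may therefore recombine well before birth. A late fetal "before" sample could already lack the regulator, and you would miss the first responses entirely.

How large the gap is in this rat cannot be predicted. In mouse Sertoli cells, AMH-Cre is quoted at embryonic day (E) 14–15, yet reporter labeling can be essentially complete by E12.5, and the protein gone a day or so later. Labs differ on this, and establishing onset there means checking before E12.5.

Choose your ages from a pilot. Stain a fetal series for reporter, regulator and an independent beta-cell marker, working backward until you reach unlabeled cells or the first beta cells. Score labeling and protein loss separately. Then profile the last stage that retains normal protein and the first that lacks it.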